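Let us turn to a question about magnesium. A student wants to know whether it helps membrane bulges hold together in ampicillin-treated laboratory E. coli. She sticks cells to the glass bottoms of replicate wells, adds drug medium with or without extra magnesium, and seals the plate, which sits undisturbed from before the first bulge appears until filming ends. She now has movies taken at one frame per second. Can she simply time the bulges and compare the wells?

Think about when such a timing would mislead us. Under perfusion, moving liquid can carry a bulge off its cell. The bulge then stops expanding, and since expansion is what drives it to burst, it can survive for a long time. In that setting, we would need a control with matching flow, and we would count detachment as an outcome in its own right.

Now look at her plate. It is sealed and undisturbed throughout the life of every bulge. There is no stream to pull anything loose, and both groups share the same platform. So yes, she can make the straightforward comparison, with the unsupplemented wells as her baseline.

She picks a radius she can resolve, say 0.2 μm, and measures from that crossing to rupture, taking the first bulge to burst in each cell. Subsecond events get their own tally, and bulges intact in the last frame are censored. The times will be strongly skewed, so she bootstraps her intervals and compares survival curves without assuming normality. A reproducible shift tells her that the supplement changes bulge lifetime.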